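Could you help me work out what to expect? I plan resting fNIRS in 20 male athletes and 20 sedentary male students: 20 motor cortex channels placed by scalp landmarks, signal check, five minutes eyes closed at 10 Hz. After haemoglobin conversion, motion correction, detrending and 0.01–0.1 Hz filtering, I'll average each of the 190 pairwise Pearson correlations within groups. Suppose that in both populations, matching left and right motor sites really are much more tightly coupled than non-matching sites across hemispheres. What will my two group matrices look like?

Five minutes at 0.01–0.1 Hz provides only a few dozen independent samples, so one person's correlations are uncertain by roughly 0.15–0.2, with cap placement and daily state adding scatter. Could that make the group pattern a one-off? These errors are largely independent between people, so averaging 20 shrinks them about 4.5-fold, to roughly 0.05. That is well below the large coupling difference you suppose.

Your two matrices should therefore look alike, with matching left–right pairs standing out above the other cross-hemisphere pairs, in a pattern that should recur on another day. If you order channels correspondingly in each hemisphere, expect a bright diagonal stripe through both cross-hemisphere blocks.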